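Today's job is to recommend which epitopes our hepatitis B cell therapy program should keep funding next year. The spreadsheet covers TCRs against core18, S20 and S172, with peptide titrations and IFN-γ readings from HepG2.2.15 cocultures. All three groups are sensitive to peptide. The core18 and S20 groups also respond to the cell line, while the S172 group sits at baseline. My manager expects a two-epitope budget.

Cutting S172 would rest an entire funding decision on one line that has activated nothing against that epitope. The S20 signal cannot reassure me, because epitopes from one protein can be presented unequally. Low envelope levels and middling avidity might produce this blank, perhaps helped by the HepG2 background. Before budgeting, I will request a repeat that includes high-envelope HepG2-SML and S-transfected, HLA-A2-positive HeLa, each with an antigen-free control. Any specific response keeps S172 alive, pending confirmation on infected liver cells. Meanwhile, I am marking it as unresolved.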